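Does a marker keep its meaning when it travels? Smooth muscle actin identifies activated fibroblasts in injured mammalian hearts. In surgically injured zebrafish hearts whose regeneration is blocked by a protease inhibitor, however, the extra stained cells lack an independent fibroblast label. A stain trusted in one setting collects strangers in another.

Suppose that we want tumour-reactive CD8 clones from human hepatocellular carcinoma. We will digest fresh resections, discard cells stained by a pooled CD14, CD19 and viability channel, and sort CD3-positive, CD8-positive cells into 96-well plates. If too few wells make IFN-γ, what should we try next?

This sort also trusts a marker away from home, where other lineages may carry it. Like actin in the fish, CD14 is being read as proof of identity, here to discard monocytes. Yet liver CD8 T cells can acquire CD14, apparently from myeloid cells, and those that do are especially strong cytokine producers. They can be about three times as frequent in tumour as in adjacent liver, so useful cells may be going to waste, although their tumour reactivity needs testing.

Before seeding more plates, move CD14 to its own channel. Keep dumping CD19 and dead cells, block Fc receptors, and exclude monocytes by lymphocyte scatter, strict singlet gating and CD3. Then display CD14 within the CD8 gate against a fluorescence-minus-one control. Laboratories disagree on how common these cells are, so measure their fraction in each fresh digest, and plate both subsets.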